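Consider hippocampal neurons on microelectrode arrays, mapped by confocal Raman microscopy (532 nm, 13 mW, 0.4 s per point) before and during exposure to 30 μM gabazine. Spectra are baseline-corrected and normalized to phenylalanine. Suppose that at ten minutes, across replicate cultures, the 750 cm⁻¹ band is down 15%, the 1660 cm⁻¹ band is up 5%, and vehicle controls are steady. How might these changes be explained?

Your signal starts in a focal volume containing both cell and medium, so gabazine could contribute. At 30 μM, however, and without resonance at 532 nm, it is orders of magnitude less concentrated than cellular peptide bonds and lipid chains. It cannot plausibly add 5% at 1660 cm⁻¹.

The 750 cm⁻¹ band comes mainly from resonance-enhanced haem in reduced cytochromes, especially cytochrome c. Oxidation weakens it without any protein leaving the cell. Laser bleaching also weakens it, but equally illuminated vehicle controls should then decline, and yours are steady.

Finally, both bands are divided by phenylalanine. A roughly 5% fall in that reference could explain the entire 1660 cm⁻¹ rise, but could not also produce the 750 cm⁻¹ fall.

The likeliest explanation is that GABA-A blockade increases firing and ATP demand, shifting mitochondrial cytochromes toward oxidation. Matching falls near 1128 and 1585 cm⁻¹, alongside increased firing on the arrays, would support this. The 1660 cm⁻¹ band combines protein amide I and lipid C=C stretching, so I would read its rise as a small relative change in protein or lipid signal, insufficient to establish new synthesis within ten minutes.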